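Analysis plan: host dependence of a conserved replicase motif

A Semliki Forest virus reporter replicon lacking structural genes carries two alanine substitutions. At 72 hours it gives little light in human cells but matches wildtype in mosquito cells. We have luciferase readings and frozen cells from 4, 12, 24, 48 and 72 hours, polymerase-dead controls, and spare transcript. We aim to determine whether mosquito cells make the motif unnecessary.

We will first identify the genome producing the mosquito signal. Revertants can overtake a mutant without spreading between cells, making a shared requirement look host-specific. Agreement between replicates cannot exclude this, since selection can recur.

We will treat input transcript and RNA from every condition with signal with DNase, amplify across the motif by RT-PCR, and sequence it, including controls without reverse transcriptase. At each altered base, the wildtype fraction will be the wildtype peak height divided by the summed peak heights. Variants below roughly 10 to 20 percent may escape detection. Unless replicon RNA clearly exceeds the polymerase-dead level, we will use later samples or the negative strand.

A rising fraction will be scored as reversion, indicating a cost in mosquito cells too, and those readings will be excluded from fitness estimates. We will then repeat from a freshly verified clone, because contamination can look identical.

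Claiming tolerance will require retained substitutions, no compensatory changes across the replicon, and wildtype-like early kinetics. Host-factor work will wait for these checks and a comparison of wildtype amplification between lines.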